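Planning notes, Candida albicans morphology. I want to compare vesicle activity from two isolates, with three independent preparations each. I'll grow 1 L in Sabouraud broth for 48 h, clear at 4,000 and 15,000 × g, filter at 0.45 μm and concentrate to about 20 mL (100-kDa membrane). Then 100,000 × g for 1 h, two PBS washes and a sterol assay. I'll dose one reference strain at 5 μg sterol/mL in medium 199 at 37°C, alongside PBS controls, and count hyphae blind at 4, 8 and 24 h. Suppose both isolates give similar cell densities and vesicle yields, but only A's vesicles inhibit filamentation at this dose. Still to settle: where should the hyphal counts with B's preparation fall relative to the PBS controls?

B's hyphal counts should sit with the PBS controls, within the scatter between preparations, at all three times. Medium 199 at 37°C induces filamentation strongly, so both should show germ tubes and young hyphae at 4 h, longer hyphae at 8 h and extensive filaments at 24 h. Only the wells given A's vesicles should have fewer hyphae and more yeast-form cells.

Could free inhibitors from the spent broth, such as farnesol, come through with the pellet and pull B's counts down, or account for A's effect? They would have to survive the preparation at an active concentration. Small free molecules pass through a 100-kDa membrane, so that step doesn't enrich them. If each spin then leaves roughly 0.1 mL of liquid from 20 mL, two washes dilute what remains by something like 40,000-fold, before further dilution into the assay. Even tens of micromolar in the broth would end up around nanomolar or below, far under the micromolar levels at which farnesol acts. Soluble proteins retained by the membrane are also largely discarded with the supernatants. Anything lipophilic that stays in the vesicle membranes through washing is cargo, and part of the activity I want to compare.

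Carryover is therefore too small to matter. With doses matched by sterol, I'll expect B to track PBS and will read A's inhibition as a difference in vesicle activity at 5 μg sterol/mL.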